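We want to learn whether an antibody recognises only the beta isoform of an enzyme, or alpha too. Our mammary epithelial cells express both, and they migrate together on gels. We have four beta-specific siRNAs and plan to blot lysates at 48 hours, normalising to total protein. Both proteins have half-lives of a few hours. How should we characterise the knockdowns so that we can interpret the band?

Lingering protein would be most people's first concern, but those short half-lives dispose of it.

The harder issue is that you're testing a detector's selectivity with an intervention whose own selectivity is assumed. Removing one product of a gene can change the abundance of its relatives, perhaps by a compensatory response, although the mechanism is uncertain.

If alpha falls along with beta, an antibody that sees both will lose more signal than you expect, and might pass as beta-specific. If alpha rises, the same antibody's band may barely fade, suggesting that it doesn't recognise beta at all.

At the RNA level, siRNAs against one isoform often do shift the other reproducibly, up or down according to the siRNA, and generally less than the target. So collect RNA alongside each lysate and run qPCR for alpha, beta and a shared region. Do this for all four siRNAs separately in three independent transfections, with a non-targeting control and another control transfection for noise. Compare the band with both measured levels, giving most weight to siRNAs that deplete beta while alpha holds or rises. A beta-specific band should follow beta regardless of alpha. Because transcript shifts may not carry through to protein, confirm that reading on separately expressed alpha and beta.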